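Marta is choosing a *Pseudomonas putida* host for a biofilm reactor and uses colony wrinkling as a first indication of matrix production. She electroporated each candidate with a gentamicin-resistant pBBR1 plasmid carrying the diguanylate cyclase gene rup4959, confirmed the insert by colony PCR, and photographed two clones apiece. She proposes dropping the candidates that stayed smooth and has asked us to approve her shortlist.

The shortlist should wait, because Marta may be discarding good hosts that received bad plasmids. Electroporation has reportedly rearranged pBBR1 constructs carrying rup4959, while conjugation did not. A damaged copy can still give resistance and a PCR band without making active cyclase. The evidence comes from one laboratory and includes no frequency, so she should digest plasmid from her smooth clones beside the original.

The main correction is to deliver it by triparental mating. She should combine 0.75 mL each of overnight recipient, *E. coli* donor and pRK600 helper cultures, pellet, rinse, and resuspend in 50 µL LB. After a night at 30°C on a 0.45 µm filter on plain LB agar, the cells go into 10 mL M9. Dilutions are plated on LB with nitrofurantoin (100 µg/mL) and gentamicin (50–100 µg/mL), where no parent alone should grow.

She should streak at least 50 exconjugants per host and examine them by stereomicroscope after 48 hours at 30°C. Before rejecting a smooth host, she should verify its plasmid, cure it, mate again and score another 50.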